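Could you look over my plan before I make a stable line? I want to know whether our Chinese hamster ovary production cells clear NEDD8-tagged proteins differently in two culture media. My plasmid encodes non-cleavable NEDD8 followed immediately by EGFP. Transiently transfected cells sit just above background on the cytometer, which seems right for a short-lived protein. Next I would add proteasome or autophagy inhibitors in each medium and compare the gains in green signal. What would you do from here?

The usual approach is to join the two domains directly and treat fluorescence as a measure of protein, but this fusion is nearly dark in mammalian cells. Inhibitors can make it accumulate while the cytometer registers little or nothing, so both media could appear to lack a pathway that is active. Poor folding or chromophore maturation is the suspected cause. Rebuild before you make the line.

1. Insert a spacer of eight residues between NEDD8 and EGFP. This matters most, because it restores fluorescence while preserving rapid degradation. A lysine in the spacer is no reason to reject it. Try two candidates if you can.

2. Make sure precursor glycines 76 through 78 are changed to alanine, which prevents most cleavage. Blot for GFP with and without inhibitors, looking for the fusion near 36 kDa and free GFP near 28 kDa. An intact fusion can still be dark.

3. Force accumulation in your hamster cells with 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Blocking the proteasome or autophagy alone gives a weaker test, with only about two to three times the starting protein.

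4. Split treated and untreated samples between flow cytometry and a blot in the linear range. Divide the increase in mean fluorescence by the increase in band intensity. Do the same for a known fluorescent, destabilized GFP on the same blot. If yours is severalfold dimmer, change the spacer or compare your media by blotting.

5. Run a cycloheximide chase and blot to confirm that the new fusion is still short-lived. The direct fusion's half-life, roughly half an hour, is a guide.

6. When you compare media, check every negative flow result by blot, especially with autophagy inhibitors.

Support for the spacer is limited to one design with EGFP in a mouse line under E1 inhibition, so let step 4 decide whether it works in your cells.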